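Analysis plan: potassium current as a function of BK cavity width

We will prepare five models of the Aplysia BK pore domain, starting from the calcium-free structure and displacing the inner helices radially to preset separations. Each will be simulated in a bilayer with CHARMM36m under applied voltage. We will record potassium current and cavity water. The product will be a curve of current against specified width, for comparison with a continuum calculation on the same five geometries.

Backbone restraints mislead when the aim is to identify the functional state of the calcium-free pore. They block the slight compaction and drying that would otherwise cut its current, making it look open. Here, however, width is the independent variable, and no model is being assigned a state. Released helices could leave their preset separations, and the currents would then no longer belong to the geometries in the continuum calculation. We will therefore use restraints throughout, as is usual.

1. Each model's backbone will be restrained to its own target coordinates, with the same force constant for all five. Side chains, water and ions will move freely.
2. Dummy atoms that weakly repel only lipid tail carbons will keep the cavities clear, so that lipid entry is not confused with an effect of width.
3. Each system will equilibrate for 50 ns without voltage. We will extend this period if the membrane or cavity water has not settled.
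4. With the restraints still on, we will run ten replicas of at least 0.5 µs per width, at 300 mV in 1 M potassium.
5. We will measure the distance between opposing inner helices in every replica to confirm that the intended width is maintained.
6. Current will be calculated as I = Ne/t, where N is the net number of potassium crossings, e is the elementary charge and t is the sampled time. Water will be counted using one cavity definition for all models.
7. We will plot mean current and mean water count against width, with standard errors across replicas. Any width without crossings will be shown as an upper limit on current.

The curve will be reported as current at imposed geometry and compared directly with the continuum results.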